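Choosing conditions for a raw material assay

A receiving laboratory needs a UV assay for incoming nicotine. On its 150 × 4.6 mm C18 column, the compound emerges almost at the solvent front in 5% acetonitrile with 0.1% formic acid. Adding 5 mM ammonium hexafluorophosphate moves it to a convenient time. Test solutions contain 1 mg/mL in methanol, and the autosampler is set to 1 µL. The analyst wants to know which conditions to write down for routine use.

Specify 20 mM hexafluorophosphate and dissolve the material in mobile phase. If neither change is possible, specify 0.5 µL injections. The reasoning starts with how the peak is retained.

Acid protonates nicotine, leaving it too polar for C18. The chaotropic anion supplies most of the retention, and the retention factor follows approximately k = a + b ln C for salt concentrations of 5–40 mM.

Differentiating gives dk/dC = b/C. A small local change in salt therefore shifts k four times as much at 5 mM as at 20 mM.

Now consider the plug. Dividing 1 µL by a void volume near 1,500 µL gives 0.07%, which looks harmless. However, 1 g/L divided by 162 g/mol is about 6 mM nicotine, able to bind two protons per molecule and arriving in strong solvent without hexafluorophosphate. Locally, its demand for counterions could exceed the supply.

This may explain why such peaks can distort and vary between runs, although the mechanism and salt threshold remain unsettled. Verify your choice by overlaying six injections of the strongest real solution and comparing shoulders, widths, tailing and areas.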